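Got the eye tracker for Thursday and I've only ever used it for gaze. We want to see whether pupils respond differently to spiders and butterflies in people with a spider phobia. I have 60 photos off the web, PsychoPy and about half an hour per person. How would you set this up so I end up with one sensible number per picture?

I'd use mean pupil diameter over the whole 4 seconds of the picture, minus the mean of the 500 ms before onset. Luminance-matched pictures can produce different responses within about half a second, so skipping the start as light reflex may lose part of your effect. Also plot the traces and plan separate means for 0 to 2 and 2 to 4 seconds, the latter for sustained emotional dilation.

- Pictures: Use 30 of each, cropped alike and converted to greyscale. Match mean luminance and contrast, since darker spiders would mimic fear, and use a background of the same luminance. If colour matters, keep it and add scrambled versions as controls.
- Trials: Show 2 seconds of fixation, 4 of picture and 8 of grey, in random order. That takes 14 minutes, leaving time for setup, a break and fear ratings.
- Recording: Use a chin rest and steady, moderate lighting. Keep the fixation cross on, because looking away distorts measured size, and send onset markers with win.callOnFlip.
- Cleaning: Interpolate blinks with 100 ms margins, and drop trials with over 25% missing data or gaze off the picture.

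Average each picture's scores across people for your 60 numbers, but test the difference on single trials, using a mixed model with participant and picture as random effects. Add non-fearful controls if you want to attribute it to phobia, especially as early differences can reflect image features.

Before anyone arrives, run yourself and check that the export contains markers and pupil size, and whether that means diameter or area.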